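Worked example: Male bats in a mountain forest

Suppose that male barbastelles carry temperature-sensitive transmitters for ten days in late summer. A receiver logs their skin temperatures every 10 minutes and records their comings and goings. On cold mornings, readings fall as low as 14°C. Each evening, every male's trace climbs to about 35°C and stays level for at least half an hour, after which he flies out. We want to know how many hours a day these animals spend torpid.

A hasty analyst might see the cold mornings and declare the evening readings unusable. That would confuse deep torpor with a faulty reference. A pre-emergence reference fails when skin remains cold up to departure, as can happen in bats that stay cold for days. The cutoff then sinks and torpor goes uncounted. One remedy is to subtract 3°C from each animal's 80th percentile, after verifying that the percentile is warm.

These males, however, reach a steady, warm level before every flight. That level is just what the customary method needs, so we proceed with it.

First, apply each transmitter's calibration and remove invalid readings. Plot the records with departure times marked.

Second, average each male's readings from his evening plateaus. Leave out the preceding climb, which would pull the average down.

Third, subtract a stated margin, here 3°C. A male whose plateaus average 35.2°C receives a cutoff of 32.2°C.

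Fourth, classify any sequence of two or more readings under the cutoff as torpor. An isolated low value does not qualify.

Fifth, let each day run from the final return to the roost until the next emergence, and discard days with over an hour of missing data.

Sixth, sum the bouts. At this sampling rate, 42 qualifying readings represent 420 minutes, or seven hours. Note the lowest skin temperature of each day as well, since it describes torpor depth independently of any cutoff.

Finally, repeat the calculation with margins of 2°C and 4°C to see how much the answer depends on that choice. Skin can differ from the body core by several degrees, and a firmer boundary would require simultaneous core temperatures or metabolic rates. Report the hours together with the definition that produced them.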